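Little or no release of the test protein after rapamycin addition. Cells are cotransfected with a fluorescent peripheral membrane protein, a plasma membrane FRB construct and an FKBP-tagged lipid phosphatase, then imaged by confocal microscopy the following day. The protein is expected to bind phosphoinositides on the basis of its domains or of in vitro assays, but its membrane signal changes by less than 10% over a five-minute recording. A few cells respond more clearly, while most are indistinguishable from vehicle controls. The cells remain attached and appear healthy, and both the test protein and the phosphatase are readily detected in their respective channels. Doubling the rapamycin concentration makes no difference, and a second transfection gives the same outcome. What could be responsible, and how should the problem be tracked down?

Most likely the phosphatase is not reaching the membrane in most cells because the FRB anchor is scarce or absent. It is the one component you haven't seen, and a shortage would explain both the occasional responders and the failure of extra rapamycin.

Check the phosphatase channel in your existing movies. It should shift from cytosol to membrane within about a minute. If only the responders show this, transfect anchor, phosphatase and test protein at 2:1:1 or 3:1:1, ideally with a fluorescent anchor, or link anchor and enzyme in one 2A construct. If recruitment remains poor, verify the anchor's sequence and localization, and try fresh rapamycin at 1 µM, added in a generous volume for rapid mixing.

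If recruitment is good, the next suspect is inadequate lipid depletion. Replace the test protein with a matching sensor, such as PLCδ1 PH or Tubby for PI(4,5)P2, which should leave within a couple of minutes. If it stays, sequence the phosphatase, work at 37°C and choose cells with more enzyme and modest sensor expression.

If the sensor leaves but your protein stays, that lipid alone may not be what holds it. In vitro specificity often fails to carry over, and polybasic proteins can use PI4P as well as PI(4,5)P2. Compare pseudojanin, which removes both, with its single-activity and dead versions. Record for 15 to 20 minutes in case dissociation is slow.

A Lyn11-FRB anchor may also lower your protein's starting localization, leaving little to release. Dead-enzyme controls and normalizing to baseline both hide this, so compare unnormalized localization with and without anchor. If it drops, try less anchor or another tether, confirming that localization recovers and the sensor still leaves. Check a negative result without the anchor by expressing constitutive 5-phosphatase IV overnight. Loss with active but not inactive enzyme supports PI(4,5)P2 dependence, though possibly indirect. Continued resistance points to phosphatidylserine, a lipid anchor or a protein partner, which you can pursue with the isolated binding domain and targeted mutants.

For the next session, run the sensor and test protein side by side, with extra anchor if recruitment was poor, plus a well of test protein alone. Select dim test protein cells, include them on the basis of recruitment rather than response, and measure the background-subtracted membrane-to-cytosol ratio. Cytosolic brightening often reveals partial release better than rim intensity, and TIRF is a good fallback for small changes.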